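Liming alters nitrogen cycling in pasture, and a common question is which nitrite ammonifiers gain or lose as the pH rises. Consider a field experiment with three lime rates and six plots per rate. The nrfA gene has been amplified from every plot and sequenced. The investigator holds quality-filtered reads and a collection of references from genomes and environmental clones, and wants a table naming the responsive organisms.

Write the gene clade into every rank of each reference lineage, in the form `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. With ordinary lineages, closely related nrfA sequences can belong to different phyla. A naive Bayesian classifier divides its votes among them and often reports only Bacteria. The prefix lets those votes agree on a clade.

Obtain the clades from published assignments or by placement on a protein tree, one gene copy at a time. Ambiguous copies remain unassigned. Clones that fall inside a clade are kept, with placeholders for missing ranks.

Form OTUs with OptiClust at 97%, because greedy clustering of so diverse a gene can blur both names and treatment effects. Classify the representatives, initially at 50% bootstrap support, and tabulate the clade alongside the deepest supported taxon. Test lime effects on the whole OTU table across about ten rarefactions.

Gains in accuracy remain unproven. Measure errors with held-out references, and compare assignment rates using the same database with and without prefixes.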